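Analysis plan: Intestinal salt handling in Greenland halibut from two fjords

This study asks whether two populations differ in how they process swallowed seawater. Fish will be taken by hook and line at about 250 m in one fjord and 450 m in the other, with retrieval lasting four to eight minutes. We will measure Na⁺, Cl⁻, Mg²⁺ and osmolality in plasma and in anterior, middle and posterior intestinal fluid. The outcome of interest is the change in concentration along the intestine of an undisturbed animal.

Primary data. Populations will be compared using recovered fish. Ascent probably forces seawater into the anterior gut, enriching it in NaCl and diluting Mg²⁺. A comparison made at landing could therefore present a difference in hauling as a difference in absorption.

Allocation. At each site, a subset will be dissected on deck and labelled capture-affected. The remainder will go directly into aerated seawater at their bottom temperature. Because the minimum recovery time is unknown, sampling will be spread between nine days and seven weeks to confirm a plateau. Feeding and handling will stop at least four days before sampling, and gut contents will be recorded in all fish.

Models. Within each population, we will fit group, segment and their interaction, with a random effect for fish. We will then test population by segment in recovered fish alone.

Checks. Anterior osmolality roughly 100 mOsm/kg above plasma, with high Na⁺ and low Mg²⁺, will flag likely intrusion.

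Limits. Surface holding also changes pressure, so a real depth effect cannot be excluded. If fish do not survive, we will report only post-capture values.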